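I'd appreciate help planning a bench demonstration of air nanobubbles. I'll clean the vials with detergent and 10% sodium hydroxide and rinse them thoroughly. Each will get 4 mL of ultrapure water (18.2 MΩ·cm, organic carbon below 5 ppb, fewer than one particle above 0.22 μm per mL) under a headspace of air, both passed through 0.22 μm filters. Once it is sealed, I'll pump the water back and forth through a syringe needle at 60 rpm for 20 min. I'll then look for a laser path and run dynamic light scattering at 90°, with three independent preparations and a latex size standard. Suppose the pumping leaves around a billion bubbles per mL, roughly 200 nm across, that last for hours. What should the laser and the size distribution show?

The signal begins with headspace air drawn into the water. A billion 200 nm bubbles per mL occupy only about four millionths of the volume, so the air supply is ample. Larger bubbles will rise out within minutes, whereas 200 nm bubbles rise only roughly 0.1 mm per hour. Dissolution would ordinarily be the main loss, but the supposed lifetime carries them through the measurement.

Impurities in the starting water could also scatter light. To compete, they would need a volume fraction approaching parts per million. Even if all 5 ppb of organic carbon formed droplets, it would supply only roughly a hundredth of a part per million, several hundred times less than the bubbles. The particle specification omits objects below 0.22 μm, but water of this purity is very unlikely to hold enough of them.

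Pumping could add syringe lubricant or seal debris, which light scattering cannot distinguish from gas. This could reach a meaningful level with a siliconised syringe, so a lubricant-free one is preferable, along with a control pumped using degassed water and no headspace. Such debris would complicate proof of identity, but would not remove the signal from the bubbles supposed here.

At the detector, air contrasts strongly with water. The bubbles should scatter roughly a thousand times more than the water itself, while removing only a few percent of the beam per centimetre, so multiple scattering is minor. Intensity weighting will favour the larger ones.

The pumped water should therefore look nearly clear but show a distinct laser path from the side, while unpumped water shows almost none and gives no reliable size. After a few minutes' rest, dynamic light scattering should give one main peak near 200 nm, perhaps somewhat higher if the distribution is broad, persisting for hours.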